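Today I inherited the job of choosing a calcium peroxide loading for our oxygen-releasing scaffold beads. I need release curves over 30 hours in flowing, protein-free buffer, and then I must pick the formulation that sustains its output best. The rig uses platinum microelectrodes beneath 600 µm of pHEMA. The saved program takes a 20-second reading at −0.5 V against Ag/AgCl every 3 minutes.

That program delivers 600 pulses. With this thick coating, each might add around 0.1% to the current, so I could finish about 60% high and mistake fading beads for steady ones. Giving oxygen time to return between pulses won't protect me.

I need to ration readings. For 4% drift, my minimum spacing is 0.1 × 1,800/4 = 45 minutes, so I'll use an hour. Since the scaling is uncertain, I'll first run three sensors on that schedule for 30 hours without beads, holding oxygen and temperature constant.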